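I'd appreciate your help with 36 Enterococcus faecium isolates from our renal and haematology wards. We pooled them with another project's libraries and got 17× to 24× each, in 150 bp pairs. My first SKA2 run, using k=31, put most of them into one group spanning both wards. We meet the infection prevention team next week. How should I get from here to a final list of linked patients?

Sequencing errors mostly produce k-mers seen once or twice, whereas real k-mers form a peak at higher counts. At your depth, that peak spills below SKA2's default minimum count of 5. You may have lost over half your alignment's SNPs, merging unrelated patients into one group, so resetting that threshold comes first.

1. Run `ska cov` at k=31 on several isolates, including the 17× ones. It fits w·Poisson(1) + (1−w)·Poisson(c), with error fraction w and true coverage c.
2. Inspect the fit. Its cutoff marks where real k-mers first outweigh errors, but the histogram's trough is more sensitive here.
3. Repeat `ska build` from the FASTQs with that `--min-count`, likely 3.
4. Check `ska nk` against genome size. Low totals suggest dropout, and high totals suggest errors or contamination.
5. Recalculate distances at neighbouring thresholds, watching each pair's missing sites. Resolve unstable links by mapping or deeper sequencing.

Please don't scale up the old distances, because losses in real pairs are not well established. Give the team your depth and threshold, allowing for about 10% missed SNPs and a rare false call.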